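An optical instrument adds together everything that absorbs or emits in its detection band, and users tend to assign the total to their target.

Take S-nitrosoglutathione, a compound whose ultraviolet absorbance disappears as it decomposes. Mixed with a thiol and sufficient selenite, it is gone in minutes, yet the reading climbs again as other products form. A late measurement suggests that some survives, whereas full spectra over time expose the newcomers.

In any reaction read in place, then, other members of the mixture may contribute, in amounts that keep changing.

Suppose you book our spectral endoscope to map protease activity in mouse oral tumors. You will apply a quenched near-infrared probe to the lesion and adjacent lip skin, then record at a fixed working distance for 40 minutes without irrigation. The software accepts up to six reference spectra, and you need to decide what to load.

In the cuvette the extra signal comes from late products. In your experiment it would come from starting material, because unactivated probe usually leaks some light. It is present from the outset, so reading early won't avoid it. Liquid gathering in a fold could be mapped as a second lesion.

Intact probe can have a different emission spectrum from activated probe. This is established for one Cy5 probe on one imager, so we ask you to check yours. Save tissue and instrument background before dosing. With unchanged settings, save intact probe on skin immediately after application, and activated probe on tumor at peak activation. Subtract the appropriate autofluorescence from each probe spectrum. If their normalized shapes are reproducibly different, load all four references and map only the activated component. If they coincide, or their weights trade erratically, load one dye spectrum and use baseline subtraction with an inhibitor control.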